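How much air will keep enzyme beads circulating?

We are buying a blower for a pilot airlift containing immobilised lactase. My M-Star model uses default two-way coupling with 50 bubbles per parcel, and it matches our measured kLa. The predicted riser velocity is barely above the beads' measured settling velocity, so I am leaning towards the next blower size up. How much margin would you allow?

Recalculate that velocity before buying. M-Star's default has been to multiply single-bubble force by only the square root of the parcel count, so your predicted circulation may be about half what it should be. Bubbles linger in the slower flow, leaving kLa deceptively close. Set the third-law coupling exponent to 1 and rerun. This can destabilise industrial-scale models, but in a pilot it should restore individual-bubble velocities. Check against a run with one bubble per parcel and against measured circulation and holdup, then size the blower from the corrected flow.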